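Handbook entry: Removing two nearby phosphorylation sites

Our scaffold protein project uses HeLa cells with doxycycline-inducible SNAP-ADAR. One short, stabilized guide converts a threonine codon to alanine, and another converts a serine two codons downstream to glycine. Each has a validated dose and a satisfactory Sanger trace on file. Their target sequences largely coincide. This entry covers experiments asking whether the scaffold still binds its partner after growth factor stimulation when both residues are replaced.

1. Use the two guides you have. They appear to dissociate after editing, so a shared binding region need not make them compete. Starting with staggered delivery or a dual-site guide spends time on a problem that may not exist.

2. Add doxycycline 24 hours beforehand and keep it present, so that enzyme is available when the guides arrive.

3. Prepare one transfection mix containing both guides at their validated doses. A reasonable start is 2 pmol each in 150 µL, about 13 nM each, reverse-transfected into 50,000 cells per 96-well.

4. Keep the total dose modest. Guides attach covalently to a shared enzyme pool. Those recruiting two enzymes can use it up at around 5 pmol per well, depending on expression.

5. Include each guide separately, topped up to the same total with a non-overlapping guide that also recruits the enzyme. This separates the effect of overlap from the demand for editor.

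6. For the binding assay, transfect both again at 48 hours and stimulate at about 72. Old protein needs time to disappear, and editing fades after about three days in fast-dividing cells. This timing comes from single-guide use, so adapt it to the scaffold's turnover.

7. Sequester residual guides with complementary DNA so that they cannot disturb reverse transcription. Calculate each site's yield from Sanger peak heights as G/(A+G).

8. Stagger or redesign only if a loss is specific to the overlapping pair. A loss with any partner points to limiting enzyme or delivery and calls for titration.

9. Sequence individual amplicons if you need the doubly edited fraction. Bulk yields p and q only place it between max(0, p+q−1) and min(p, q).

Always include step 5, because the evidence is narrow and brief binding is an inference. Long encoded guides, much tighter-binding chemistries and endogenous ADAR may behave differently.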